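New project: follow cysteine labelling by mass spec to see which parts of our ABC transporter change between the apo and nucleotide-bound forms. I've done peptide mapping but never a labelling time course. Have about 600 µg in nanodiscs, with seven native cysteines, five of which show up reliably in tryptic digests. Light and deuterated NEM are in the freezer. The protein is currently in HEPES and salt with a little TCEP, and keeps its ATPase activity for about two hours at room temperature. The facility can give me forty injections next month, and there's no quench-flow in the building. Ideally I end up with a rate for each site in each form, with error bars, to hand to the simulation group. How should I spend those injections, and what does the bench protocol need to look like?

I'd spend 36 injections on two states, six times and three independent labelling reactions, pulsing with light NEM and chasing with heavy. Use the other four for a zero-time control (both labels premixed into the quench), a denatured fully light control, and two pilots at 30 s and 15 minutes. Run those first so you can adjust the dose. At 10 µg per sample, you'll have 200 µg spare for losses.

Desalt into degassed HEPES and salt at pH 7.0 just before use, because TCEP consumes NEM. Preincubate about 2 µM transporter for ten minutes with or without 5 mM AMP-PNP, matching free magnesium and pH. Use ATP with vanadate instead if that traps your transporter better, since MgATP alone gives a cycling mixture. Add 0.2 mM light NEM at a fixed temperature and sample at 10 s, 30 s, 90 s, 5, 15 and 45 minutes. Check ATPase activity on labelled, desalted apo protein to see whether labelling perturbs it.

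Pipette each aliquot into heavy NEM and SDS, at 20 mM and 2% final. The hundredfold excess outcompetes the light label, so hand mixing is enough. After 15 minutes, add 40 mM DTT, remove SDS and lipid by S-Trap or SP3, and digest with trypsin near pH 7.5 for about four hours to limit adduct hydrolysis. Randomize the injection order, and ask the facility to include ring-opened adducts and allow for deuterated peptides eluting slightly earlier.

Fit light/(light + heavy) against time to an exponential, using the controls as endpoints, and divide by NEM concentration. Fit replicates separately for error bars. Expect rates for up to five sites, with only bounds for those finished by 10 s or barely started at 45 minutes. Give the simulation group the apo-to-bound ratios too, as these largely cancel intrinsic reactivity. Call the constants apparent, since one concentration can't show whether chemistry or site opening limits them.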